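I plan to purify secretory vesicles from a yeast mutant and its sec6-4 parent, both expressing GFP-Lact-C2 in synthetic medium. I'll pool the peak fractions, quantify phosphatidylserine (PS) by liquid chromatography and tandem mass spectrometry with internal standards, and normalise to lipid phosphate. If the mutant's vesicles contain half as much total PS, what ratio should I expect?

Before trusting a ratio, ask whether anything else feeds the two readings, since a shared extra contribution pulls it towards one. Nitrite, for instance, overstates early benzene breakdown in dilute microbial cultures, probably because other food also supports its production.

Lact-C2 fluorescence would have that weakness, because vesicles from synthetic medium can stay bright without any PS. But you will identify the lipid itself by retention time, mass and fragmentation. Stray fluorescence contributes nothing to those peaks.

Expect a ratio near 0.5. Quantify against your standards, divide by lipid phosphate, and compare mutant with parent directly, reporting the result as total vesicle PS.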